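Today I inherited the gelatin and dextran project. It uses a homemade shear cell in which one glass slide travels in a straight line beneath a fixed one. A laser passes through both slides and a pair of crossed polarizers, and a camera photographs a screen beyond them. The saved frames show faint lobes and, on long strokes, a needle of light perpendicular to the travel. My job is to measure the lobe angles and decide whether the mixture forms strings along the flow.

Strings would scatter in that direction, but the slides or optics could draw the same needle, crossed polarizers notwithstanding. Its appearance on long strokes settles nothing, since those strokes bring new glass into the beam and may change the sample's birefringence. The evidence for this artifact is qualitative and comes from a rotating fixture, so I must test this cell directly.

My priority is to photograph the empty cell at several positions covering the whole stroke, which is my equivalent of turning a rheometer's lower plate. A clean picture at the home position vouches for only one spot. I will keep the beam position, polarizers, exposure, and gain as they were, and shift the top slide too if its clamp allows.

If the needle turns up, I will clean the slides and optics or find a clear stretch, then repeat the runs. Any artifact left gets a sector mask, sized from the empty-cell pictures and identical for all frames being compared. Those pixels count as missing. Subtracting one background would be unreliable because the background changes as the slide moves.

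Next I will convert distance r from the beam center to θ = arctan(r/L), where L is the sample-to-screen distance, and then to q = (4π/λ)sin(θ/2), where λ is the laser wavelength. I will plot intensity against azimuth in one fixed q band that clears the beam stop and resolves the lobes. I will quote angles only if all peaks are reproducible, opposite ones sit about 180° apart, and slightly different mask widths leave them in place. Hidden peaks go down as unresolved. My caption will list the artifacts, control, and masked sectors, and frames without a matching control will say that the needle's origin is undetermined.

If the needle is missing from every blank, survives cleaning and reloading, and tracks deformation reproducibly, it stays unmasked and strings become a reasonable reading. That concerns micron-scale structure. Molecular alignment would need separate support, such as birefringence.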